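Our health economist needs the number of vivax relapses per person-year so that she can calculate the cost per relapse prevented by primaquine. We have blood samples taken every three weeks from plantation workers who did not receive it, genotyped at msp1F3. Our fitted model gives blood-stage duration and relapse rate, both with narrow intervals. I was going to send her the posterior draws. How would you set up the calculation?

At one locus, a persistent infection and a string of same-allele relapses can look alike. Models tend to favor the string, underestimating duration and time to relapse, so your draws probably overcount relapses and make each one look too cheap to prevent. First simulate your design with various relapse rates and durations reaching several times your estimate, then refit with identical priors. Cost every scenario that reproduces your estimates, since no established correction factor exists. Unless long durations are recovered, label your duration and the original cost per relapse as probable lower bounds.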